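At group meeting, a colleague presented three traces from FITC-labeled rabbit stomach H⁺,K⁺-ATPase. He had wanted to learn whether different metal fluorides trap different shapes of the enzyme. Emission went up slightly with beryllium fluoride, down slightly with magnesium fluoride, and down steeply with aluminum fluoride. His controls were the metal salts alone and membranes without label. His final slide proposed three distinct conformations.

Claiming three conformations treats a probable dye artifact as protein movement. Aluminum fluoride can strongly quench FITC regardless of the pump's shape, and his controls would never show it, since neither brings label and complex together.

He should withdraw that trace and pursue the aluminum state through structures or radiolabeled antagonist binding. Next he should record true E2P, using 5 mM MgCl₂ and 5 mM phosphate without potassium, and judge the other two percentage changes against its direction and size. Beryllium fluoride should resemble it, while magnesium fluoride should go the opposite way.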